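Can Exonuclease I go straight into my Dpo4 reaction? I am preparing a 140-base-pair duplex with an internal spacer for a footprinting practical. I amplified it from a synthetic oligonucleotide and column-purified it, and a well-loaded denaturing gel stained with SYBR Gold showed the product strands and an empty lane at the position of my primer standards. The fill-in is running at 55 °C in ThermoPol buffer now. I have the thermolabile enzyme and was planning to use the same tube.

Yes, use the same tube. Direct addition causes trouble when primers are left over from PCR. On cooling to 37 °C, they can pair with each other, and Dpo4 can use the remaining dNTPs to make dimers that Exonuclease I cannot remove. Anyone who sees primers, or has not looked, should take out the polymerase and nucleotides on a column first. You looked with a sensitive stain and found none, so that extra column would mostly cost you time and material.

Cool the reaction, set a little aside, and mix in 0.5 µl of your enzyme for every 100 µl. Give it 4 minutes at 37 °C. Park the tube on ice until the block is at 80 °C, and heat it for 1 minute. Finish with your normal column, washing twice and eluting in 10 mM Tris-HCl, pH 8.0.

As routine quality control, run the saved sample beside the finished DNA on native and denaturing gels to confirm full-length product with nothing new below it. Since you started from an oligonucleotide, there is also no plasmid to remove by gel extraction.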